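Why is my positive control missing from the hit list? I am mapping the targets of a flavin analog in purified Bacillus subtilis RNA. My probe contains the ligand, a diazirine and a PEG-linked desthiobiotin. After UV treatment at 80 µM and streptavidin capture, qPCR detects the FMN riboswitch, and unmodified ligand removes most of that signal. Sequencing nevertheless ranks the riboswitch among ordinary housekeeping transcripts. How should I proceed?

Best answer: Data like these arise when a probe captures its real target along with plenty of everything else. Your desthiobiotin or linker likely makes weak RNA contacts that UV renders covalent. The riboswitch still responds to competitor, but barely rises above that background.

Remake the probe with a short alkyne handle, crosslink, and only then click on desthiobiotin azide. The roughly twofold material loss is worthwhile. Sequence against an otherwise identical ligand-free probe. This behavior is documented for just one ligand–riboswitch pair, so confirm that housekeeping recovery drops before resequencing.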